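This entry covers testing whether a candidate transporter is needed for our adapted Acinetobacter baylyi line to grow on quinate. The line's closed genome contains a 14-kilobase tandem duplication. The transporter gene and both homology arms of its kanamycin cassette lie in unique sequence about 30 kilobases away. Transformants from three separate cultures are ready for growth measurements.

1. Use the standard knockout procedure. A duplication can mislead when a cassette fits either copy and only one kind of mutant is recovered. This target occurs once, so that cannot happen.

2. Purify one clone per culture, because independent clones guard against incidental mutations.

3. Confirm both cassette boundaries and loss of the intact gene by PCR, because resistance alone does not prove replacement.

4. Compare growth on quinate with the untransformed line. Unchanged growth means that the transporter is dispensable at this assay's resolution.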